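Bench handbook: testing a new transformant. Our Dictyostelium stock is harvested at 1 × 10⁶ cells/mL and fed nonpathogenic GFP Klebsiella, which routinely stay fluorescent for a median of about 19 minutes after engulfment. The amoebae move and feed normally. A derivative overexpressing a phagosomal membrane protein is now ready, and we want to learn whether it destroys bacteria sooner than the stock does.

The control's 19-minute median spans nearly forty half-minute frames, which leaves ample room to see acceleration. Growing cells more densely to slow them is useful when controls finish in 3–5 minutes and can hardly be beaten. Ours are already slow, so use the routine harvest.

1. Collect both lines at 1 × 10⁶/mL, because mismatched densities can alter their relative speed.

2. Rinse cells and bacteria in phosphate buffer at pH 6 containing 100 mM sorbitol. Allow three settled bacteria per amoeba so that individual meals can be followed.

3. Record five planes, spaced by 3 µm, twice a minute for two hours. The stack separates real signal loss from movement out of focus.

4. Follow roughly 30 bacteria per line in eight independent sessions, always including the stock to account for daily variation.

5. Plot Kaplan–Meier survival from engulfment, censoring bacteria still glowing when last seen. For each session, divide the stock's 0–75-minute area by the derivative's and multiply by 100. Scores over 100 mean quicker destruction.

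6. Confirm that the stock kept its usual pace and that particle and fluid uptake match, so that feeding differences do not confuse the result.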